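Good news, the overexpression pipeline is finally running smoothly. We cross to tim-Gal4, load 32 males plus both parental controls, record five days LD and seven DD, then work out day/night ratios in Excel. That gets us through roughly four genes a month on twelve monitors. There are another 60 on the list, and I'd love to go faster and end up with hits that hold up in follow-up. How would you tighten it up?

I'd add unrelated protein controls, screen in LD only and spend the savings on replication. With tim-Gal4, even an irrelevant protein can shift day/night ratios, giving reproducible false hits that parental controls miss.

1. Drop DD until follow-up. One acclimation day plus four recorded days allows weekly turnover.
2. Use 16 males per gene, sharing driver controls and tim-Gal4 crosses to UAS-lacZ and UAS-luciferase within each run, ideally matching background and insertion site. Twelve monitors then hold about 20 genes, so 60 take three or four runs if crosses are staggered.
3. Compare each gene with both unrelated proteins and the batch median, include a known positive, and split genotypes across monitors.
4. Script the analysis in Rethomics or use ShinyR-DAM, excluding dead flies and reporting day and night counts alongside ratios.
5. Retest hits, including earlier ones, from fresh crosses with 32 males, both unrelated proteins, all parental controls and DD. Confirm those that differ from every control with an independent insertion and second driver.

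Start backcrossing hits early, since background differences often sink them. If period phenotypes matter too, keep DD and still shrink the groups.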